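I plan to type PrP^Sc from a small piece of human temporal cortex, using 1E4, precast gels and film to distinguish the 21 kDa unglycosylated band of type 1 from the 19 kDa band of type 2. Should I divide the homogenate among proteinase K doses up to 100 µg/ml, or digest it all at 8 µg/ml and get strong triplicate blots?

Your second option identifies a molecule by one coordinate while its relatives are still in the mixture. Anything sharing that coordinate gets the same label, however often you repeat the measurement. People analysing lipid nanoparticles meet this when free plasmid migrates with the particles through a capillary, making all the DNA seem packaged.

Your ambiguous coordinate is 19 kDa. You might expect incomplete digestion to leave only longer pieces, but with 1E4 at 5–10 µg/ml, both type 1 and protease-sensitive abnormal PrP can give this smaller band. The antibody probably favours a short fragment that stronger digestion removes. How often this happens is unknown, but your triplicates could all agree on a false type 2.

Divide the homogenate. Use 0, 5, 10, 25, 50 and 100 µg/ml for an hour at 37 °C, include type 1, type 2 and non-CJD controls, and probe a second blot with 3F4. Type the band that survives above 25 µg/ml, normally at 50 or more, where the controls behave. If it fades around 25 and 3F4 shows nothing, assign neither type and investigate protease-sensitive PrP^Sc.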